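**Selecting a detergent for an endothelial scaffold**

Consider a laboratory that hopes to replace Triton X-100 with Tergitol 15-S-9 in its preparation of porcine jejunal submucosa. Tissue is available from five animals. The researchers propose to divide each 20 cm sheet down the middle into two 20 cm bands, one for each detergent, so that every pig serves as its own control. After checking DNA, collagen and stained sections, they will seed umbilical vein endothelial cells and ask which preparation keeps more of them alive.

Pairing by animal works only if the paired pieces are comparable. Jejunal submucosa contains a visibly smooth region beside a wrinkled one, and the proposed cut may separate them. After a week, endothelial viability can be some forty percentage points higher on the smooth surface, which can exceed the gap between detergents. The better detergent applied to wrinkled tissue may thus lose to the poorer one applied to smooth tissue. The reason for this regional behavior is unknown, and the planned quality checks can look alike in both.

The work should therefore begin with inspection. Once the serosa is removed, photograph each sheet and classify its regions by appearance, without relying on the mesenteric border. Separate them at their boundary, and document the thickness and native DNA of each.

Next comes the step that matters most: subdivide each region and allocate its pieces randomly to both detergents. Every pig then contributes smooth Tergitol, smooth Triton, wrinkled Tergitol and wrinkled Triton samples. Where full-width sheets are needed, cut across the gut and sample the two regions of each piece separately.

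Maintain the cultures for seven days or longer, as the order seen on the first day may reverse. Average replicate cultures, then find d = Tergitol viability − Triton viability for each pig within each region. For each region, report mean d ± t × s/√n, where s is the standard deviation of the differences and n is the number of pigs. With five pigs, t is 2.78 for a 95% interval. A combined estimate is appropriate only when the regions give similar differences. Any mechanical tests should likewise be separated by region and loading direction.

Finally, confirm that the ranking recurs across animals and agrees with spreading or tube formation. Knowledge of this effect comes from limited culture work, so estimate it directly as smooth minus wrinkled under each detergent. Smooth tissue with Tergitol is a sensible starting candidate, but other cells, other gut segments and implantation each require their own evaluation.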